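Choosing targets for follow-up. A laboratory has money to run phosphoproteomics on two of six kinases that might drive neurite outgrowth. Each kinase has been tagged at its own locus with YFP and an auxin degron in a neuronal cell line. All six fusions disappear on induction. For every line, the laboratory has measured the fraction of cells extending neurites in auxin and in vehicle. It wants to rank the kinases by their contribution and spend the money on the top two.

A ranking by auxin response assumes that every line starts with a working kinase. A fluorescent fusion can be partly defective, however, and if outgrowth needs high activity, the vehicle cells already behave like a knockdown. The measured effect shrinks toward zero, so the most important kinase could finish last. Establish the baselines before ranking.

1. Run the untagged parent beside all six lines, with and without auxin, in the exact outgrowth assay. Use at least three biological replicates. Score the fraction extending neurites, since the neurites that do form may look normal.

2. Let P be the untreated parent's value, V a tagged line's value in vehicle and I its value in auxin. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Confirm that auxin does not affect the parent.

3. Keep every fluorescent line whose tagging cost is near zero. Where V is well below P, treat the rank as unknown, especially if I resembles V. Neither loss of YFP nor an auxin response in another assay clears such a line.

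4. Rebuild those lines with only a linker, a minimal degron and a short epitope such as HA. Use this design from the outset for any further candidates, adding a fluorescent protein only when the kinase must be imaged live.

5. Enrich edited cells with a separately expressed drug marker or transient fluorescent Cas9, then clone and genotype. Set the induction time by immunoblotting for the epitope over a time course.

6. Repeat the parental comparison. The evidence that size itself causes the damage is limited, and short tags can also do harm. If the baseline remains low, relocate the tag or use an independent perturbation.

7. Rank the validated lines by depletion effect, with confidence intervals, and choose the top two. List any unresolved kinase as untested, because its place in the order is still unknown.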